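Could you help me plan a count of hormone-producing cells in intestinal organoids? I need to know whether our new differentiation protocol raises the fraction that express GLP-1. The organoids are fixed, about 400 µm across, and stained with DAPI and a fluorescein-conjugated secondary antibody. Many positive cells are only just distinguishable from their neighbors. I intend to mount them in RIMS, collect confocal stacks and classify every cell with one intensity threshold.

Change the mountant before you collect those stacks. Fluorescein is a xanthene dye, and the iohexol (Histodenz) in RIMS dims that family in a concentration-dependent way. Your borderline cells could be scored negative, which would particularly penalize a protocol that yields many weak expressers.

Use OPTIClear, which has less than half as much iohexol and reaches a refractive index of 1.47-1.48 with help from other solutes. Dissolve 3.2 g iohexol, 2.0 g N-methylglucamine and 2.05 mL 2,2'-thiodiethanol in a little water, bring the pH to 7-8 with HCl, and top up to 10 mL. Rock the washed organoids in at least three volumes for about six hours at 37 °C, then mount them in that liquid and scan promptly.

You will still lose some fluorescence, so follow a few faint surface cells in spare organoids from buffer into the medium to see whether they stay detectable. Check the cores too. Give both groups equal immersion times, set your threshold using identically mounted no-primary controls, and then divide positive cells by total nuclei.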